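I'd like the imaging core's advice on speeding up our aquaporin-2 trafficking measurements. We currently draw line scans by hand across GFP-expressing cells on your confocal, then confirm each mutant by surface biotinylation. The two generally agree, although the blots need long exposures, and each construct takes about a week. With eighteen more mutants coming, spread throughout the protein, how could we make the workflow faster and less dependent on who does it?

We'd move to automated imaging in glass-bottom 96-well plates and reserve biotinylation for a few mutants. Your two methods already agree, so you have a good reference set, and you can keep your GFP constructs.

Seed three wells per construct and condition, with and without forskolin (10 to 20 µM for 30 minutes). Put wild type, untransfected cells and a poorly trafficked control such as S256A on every plate. Chill the cells, label the surface with far-red wheat germ agglutinin at about 5 µg/mL for 10 minutes, then fix in 4% paraformaldehyde and add Hoechst. Avoid permeabilizing before the lectin, which would also stain the Golgi.

Acquire 10 to 15 preset fields per well at 40x or 63x, using autofocus and fixed, nonsaturating settings. A CellProfiler pipeline can then define a membrane band from the lectin and report the fraction of each cell's GFP within it. Set an expression window in advance, since very bright cells often mislocalize protein. Aim for at least 100 cells per condition, treating three independent transfections as your replicates.

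Validate this first on mutants you've already measured. After setup, all eighteen should take roughly two to three weeks. Then biotinylate the borderline or most interesting ones in one batch. Your long exposures may reflect how few accessible lysines AQP2 has, so use a predicted structure to flag mutations that might add, remove or mask an extracellular lysine. These could alter labeling independently of trafficking. If one looks well delivered but labels weakly, check it by plasma membrane fractionation alongside wild type and S256A, probing for ER and endosome contamination.

Confocal imaging can't separate surface protein from vesicles just beneath it. If that leaves too small a window, an extracellular epitope tag read by flow cytometry is the alternative, although it means recloning and checking that the tag doesn't disturb folding. If your cells are polarized, take short z-stacks to capture the apical surface.

To get started, send us some existing wild-type and mutant images with their line scan results.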